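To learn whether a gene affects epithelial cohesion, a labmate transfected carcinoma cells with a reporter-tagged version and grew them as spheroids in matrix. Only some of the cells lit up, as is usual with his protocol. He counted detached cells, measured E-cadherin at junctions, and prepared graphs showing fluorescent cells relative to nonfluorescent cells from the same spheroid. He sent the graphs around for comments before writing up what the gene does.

Comparing bright cells with the dark ones beside them is nearly everyone's first move, since both have had identical handling. However, they also share junctions, matrix and medium, so the gene may affect both. If mainly the dark cells loosen and leave, his graphs will credit the gene with holding cells together when it actually promotes their escape.

The essential repair is a baseline from separate cultures. I recommended this sequence.

1. Repeat the experiment with reporter-only spheroids in their own wells, at comparable size and transfection efficiency. Let variation in a pilot determine how many independent transfections to run.
2. Assign every cell a reporter status and a location: interior, edge or detached.
3. Divide the number detached by the number counted, for all cells together and for each reporter class.
4. Within each transfection, subtract the corresponding control fraction from each test fraction. The total gives the overall effect, the negatives give the neighbor effect, and the positives give the effect in expressing cells, including any influence from their surroundings. Subtraction copes with controls that shed no cells. Rescaling his original ratio by the control ratio would still mislead.
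5. Compare junctional E-cadherin in the same three ways, matching locations and microscope settings. Never scale it to adjacent dark cells. Stain for vimentin and N-cadherin as well, because partly mesenchymal cells may keep E-cadherin.
6. Measure circularity as 4π × area/perimeter². It drops as strands form, which area alone can miss.
7. Present the overall effect first, followed by the cells responsible.

I added that support for such neighbor effects comes mostly from qualitative imaging, and the mechanism is unknown. Some dark cells could be faint or former expressers. He can test this by mixing separately labeled, never-transfected cells with each set of transfectants and scoring the labeled cells. Otherwise, he should describe any change in dark cells only as consistent with an effect on neighbors.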